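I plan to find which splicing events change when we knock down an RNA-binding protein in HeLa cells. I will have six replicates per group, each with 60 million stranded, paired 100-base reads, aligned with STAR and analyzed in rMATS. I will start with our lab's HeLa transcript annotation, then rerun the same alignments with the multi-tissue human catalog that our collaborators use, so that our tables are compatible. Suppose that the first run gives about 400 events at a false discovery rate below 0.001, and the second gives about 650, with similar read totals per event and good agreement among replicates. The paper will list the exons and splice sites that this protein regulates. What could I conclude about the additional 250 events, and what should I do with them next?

It's tempting to say that the larger catalog revealed 250 more regulated events, and some may be just that. But the reads haven't changed, so we need to ask how they were reassigned.

Noise seems an unlikely main explanation, given six agreeing replicates and a strict threshold. Alignment can't explain it, because we reused the alignments. Changing the number of tests could move borderline events across the cutoff, and 250 is only a net difference, so we should match the lists by coordinates.

The larger concern is how rMATS builds and counts events. It uses annotated exon structures, then pools the reads supporting each form. For a skipped exon, inclusion counts can come almost entirely from one of its two junctions. A catalog exon from another tissue could share one splice site with a real HeLa exon and inherit its reads, even though HeLa never uses its other boundary. Likewise, one real change can appear several times with different flanking exons.

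Would our quality checks catch that? No, because borrowed reads are real, plentiful and reproducible, and they respond to the knockdown. Good totals, replicate agreement and a tiny false discovery rate would all follow, while the listed exon could be wrong. That matters because the paper will name exons and splice sites.

So for now, we can conclude only that these are additional event descriptions with changing read counts. We should take every event unique to the second run back to the existing alignments and count each defining junction separately, requiring support for both boundaries of an included exon in at least one condition. We then merge events driven by the same changing junctions, and report only distinct, fully supported ones as regulated. The original 400 should pass the same filter, and the full catalog table can remain for our collaborators.

I expect a mixture of real additions, duplicates and unsupported structures. I'm confident that the check is needed, but can't predict the proportions.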